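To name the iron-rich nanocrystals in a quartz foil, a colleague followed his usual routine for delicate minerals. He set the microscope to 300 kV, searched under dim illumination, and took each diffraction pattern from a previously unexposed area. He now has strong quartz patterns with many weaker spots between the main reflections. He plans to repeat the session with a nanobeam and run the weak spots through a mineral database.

A nanobeam will still cross the quartz covering a buried crystal. Electrons diffracted by both will produce spots belonging to neither, which a database may match to the wrong mineral. His careful dosing preserves the source of this trouble.

He should deliberately expose the area instead, because at 200–300 kV quartz loses its lattice before enclosed greenalite or siderite does. Calibration, texture images and any valence work must come first. After saving a reference pattern, he should bathe the grain and all the quartz within the aperture in an ordinary imaging beam, tightening it slowly if needed but never to a point. Once periodic checks show a diffuse 4 Å ring in place of quartz spots, the associated double diffraction is gone and he can record for indexing.

To claim greenalite, he needs edge-on plates showing the roughly 23 Å superlattice as well as 7.2 Å layers, which other silicates also have. New reflections at 2.97 and 2.53 Å would suggest breakdown to magnetite.

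Safe doses have not been measured, so he should sacrifice one grain as a check. If it fades as fast as its host, he should use low-dose nanobeam diffraction on grains spanning the foil.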